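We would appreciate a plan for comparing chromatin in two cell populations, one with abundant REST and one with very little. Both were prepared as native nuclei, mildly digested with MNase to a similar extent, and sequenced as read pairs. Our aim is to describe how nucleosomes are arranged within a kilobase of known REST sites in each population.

Build the comparison around two fragment classes. A REST-bound site can shield almost as much DNA as a histone core, so pooling all mononucleosome-sized reads may add a false nucleosome to your REST-rich profile.

1. Track the centre with 122–137 bp and the neighbouring, linker-bearing nucleosomes with 162–188 bp. Withhold the intervening lengths, including 147 bp.

2. Verify those boundaries yourself, as the pattern is not consistent across laboratories. In REST-rich cells, chart length against midpoint distance to the motif, and begin the long class above the central cluster.

3. With matching windows in both populations, count midpoints every 10 bp, smooth across three bins, and divide by each profile's average. Bound sites should show a short-class peak between long-class arrays.

4. Group sites by central signal in REST-rich cells, then inspect both classes for those groups in each population.

5. Obtain REST ChIP from both populations and H3 ChIP from mild and heavier digests before saying what occupies the motif or whether REST has left. Orderly arrays alone cannot establish binding.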